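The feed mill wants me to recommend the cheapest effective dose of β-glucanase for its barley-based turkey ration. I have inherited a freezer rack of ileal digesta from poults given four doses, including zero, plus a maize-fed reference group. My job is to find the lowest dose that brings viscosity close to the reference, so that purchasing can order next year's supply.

Frozen and thawed digesta can lose almost all its measurable β-glucan viscosity. Even the zero dose could look thin, and I might wrongly recommend buying no enzyme. I will therefore split each supernatant, heat half in a sealed tube at 80°C for 10 minutes, mix and cool it, and read both halves under identical conditions. The maize samples get heated too, since their baseline also rises. I will compare doses against that heated reference. This shows only recoverable thickening, so I want the chosen dose confirmed on fresh digesta.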